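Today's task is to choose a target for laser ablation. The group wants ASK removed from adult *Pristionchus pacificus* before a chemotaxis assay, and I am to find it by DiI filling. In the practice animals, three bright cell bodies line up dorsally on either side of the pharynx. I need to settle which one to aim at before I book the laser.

My *C. elegans* habit says to hit the front cell, but here that would probably kill ADF, the neuron with two cilia on a swollen base. The row only looks conserved: ADF takes up dye in this species while ASI stays dark, making the likely order ADF, ASK, ADL. I will first locate ADL by its axon, which skips the amphid commissure and forks up and down after entering the nerve ring from the side. My target is the next filled cell forward, the middle one, which I will record as putative ASK.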